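To learn whether Clostridioides difficile spores need a calcium signal to germinate, one compares them with and without it. Using a chelator for the second condition makes the signal appear obligatory, probably because trace calcium also serves as a cofactor.

To study a cysteine in the enzyme AMPK, one replaces it. In bacterially expressed protein this also eliminates a self-added phosphate that supports drug binding, for reasons still unproven, so a sound enzyme responds poorly. Both manipulations take away more than was ordered.

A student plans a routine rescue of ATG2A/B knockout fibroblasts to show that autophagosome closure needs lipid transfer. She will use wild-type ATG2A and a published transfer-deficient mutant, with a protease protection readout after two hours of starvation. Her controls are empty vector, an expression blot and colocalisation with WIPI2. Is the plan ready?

| Change | Intended loss | Extra loss |
|---|---|---|
| Chelator | Signal | Probably a cofactor |
| AMPK substitution | Cysteine | Phosphorylation |
| ATG2A mutation | Transfer | Possibly membrane tethering |

Any closure defect caused by the last column would be credited to transfer, so the plan isn't ready for that claim.

Thin in vitro evidence indicates that published ATG2A transfer mutants can also tether poorly. Her blot and colocalisation would miss a protein that reaches one membrane but cannot secure another. She should find tethering data for this exact mutant, or compare purified proteins for liposome capture by bead-bound membranes, at nonsaturating doses and without protein. Failed rescue supports a transfer requirement only once tethering is shown to be intact.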